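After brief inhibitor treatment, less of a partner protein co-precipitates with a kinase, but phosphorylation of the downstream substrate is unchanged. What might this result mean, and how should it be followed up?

Most likely the inhibitor has weakened or partly disrupted the complex, and what remains is enough to keep the substrate phosphorylated. The two results are compatible, because a co-IP measures what survives lysis and washing, while phosphorylation reflects the balance of kinase and phosphatase activity and often has spare capacity. For example, brief everolimus treatment can lower Rictor in an mTOR IP while AKT S473 phosphorylation holds.

The site may also turn over too slowly to change during a brief treatment, or be maintained by feedback or another kinase. Alternatively, that substrate may not need the partner. On the technical side, the drug may alter the kinase's conformation so that the partner falls off during the IP, or the antibody captures it less well.

Start by confirming the loss over three independent experiments, or four or more if it is modest. Normalise the partner to the kinase recovered, check both inputs, include an IgG control, and use a dilution series to show that the blot is linear. Then do the reciprocal IP. Adding inhibitor only at lysis tests whether the effect can arise in the tube, while crosslinking intact cells with about 1 mM DSP for 30 min helps distinguish a fragile complex from one that had already separated.

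Next, run a time course, say 15 min, 1 h, 4 h and 24 h, measuring association, your substrate and a second substrate, along with a marker that the drug worked. A delayed fall in phosphorylation suggests slow turnover or a threshold. It is often more revealing to starve the cells and restimulate submaximally for 5 to 10 min, since the initial rise can expose a defect that steady state hides.

If phosphorylation still holds, knock down the partner to see whether the site depends on it at all, and assay the immunoprecipitated kinase directly, remembering that reversible inhibitors can wash out. A structurally unrelated inhibitor or a drug-resistant mutant will help establish that the effect is on target, although an inhibitor that binds differently may block the kinase and leave the complex intact. Until then, describe the result as reduced co-precipitation with no detectable change in substrate phosphorylation.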